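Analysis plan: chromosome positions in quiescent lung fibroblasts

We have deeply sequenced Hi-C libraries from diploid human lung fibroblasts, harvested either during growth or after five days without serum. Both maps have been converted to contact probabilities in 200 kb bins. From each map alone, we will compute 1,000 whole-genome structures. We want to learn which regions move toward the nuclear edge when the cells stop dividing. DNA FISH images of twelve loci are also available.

A Hi-C map pools ligations from millions of nuclei, each with its own arrangement of chromosome neighbors. Any particular pair of bins on different chromosomes therefore meets rarely. Such pairs are so numerous, however, that together they position the chromosomes. Discarding everything below about 1% as noise would distort radial profiles and weaken A/B segregation.

1. **Retain interchromosomal contacts down to a probability of about 0.002.** This is the decision that matters most, and even 0.008 removes too much. A contact of probability p occupies about S × p of S structures, so we will keep contacts present in just two of our 1,000. The intrachromosomal cutoff will be set separately.

2. Introduce contacts in descending stages, for example 0.1, 0.02, 0.008, 0.004 and 0.002. Within each stage, alternate between assigning contacts to structures and optimizing coordinates until convergence.

3. Repeat each condition from independent starts. Compare radial profiles and compartment segregation over the final stages. If cutoffs differ more than runs do, report the positions as still cutoff-dependent. We will not stop early because violations are low, since that score ignores omitted contacts.

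4. Withhold the FISH radial positions from fitting and test the models against them. Plausible distances within chromosomes do not establish correct placement in the nucleus.

5. If either library has few interchromosomal contacts, add lamin DamID and FISH restraints where obtainable, reserving other measurements for validation. Consider DamID anyway if the nuclei are flat, because Hi-C alone may then predict lamina association poorly.

Support for 0.002 is limited to idealized simulations, with lower values and ligation noise unexplored, so step 4 is essential. If we change resolution, population size or software, we will treat one population as truth, simulate its map, rebuild it three times at each of several cutoffs, and adopt a cutoff that recovers its radial profiles.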